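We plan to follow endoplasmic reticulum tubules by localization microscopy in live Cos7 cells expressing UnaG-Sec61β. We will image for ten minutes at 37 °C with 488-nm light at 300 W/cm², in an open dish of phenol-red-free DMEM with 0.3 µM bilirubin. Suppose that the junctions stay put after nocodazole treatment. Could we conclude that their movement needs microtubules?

Best answer: You would be measuring motion while shining intense light on a living sample full of oxygen. Excited molecules can turn oxygen into reactive species, so observation itself can stop the process being observed.

Your open dish supplies the oxygen, and prolonged exposure at that intensity freezes unprotected cells, probably by this route. You could credit nocodazole with the laser's work.

Add an oxygen scavenger along with the bilirubin. Although UnaG goes dark by photo-oxidation, it keeps blinking, switching off about five times more slowly and giving more photons per event. Cos7 cells in this buffer survive over three hours after up to 15 minutes at your intensity.

Prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% glucose. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your 0.3 µM bilirubin. Attribute stillness to the drug only if junctions in vehicle-treated cells keep moving through the same ten minutes.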